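Tiny beads coated with deliberately misspelled DNA serve as decoys when biochemists hunt a protein that recognises the correct spelling. The protein should ignore them, but some clings regardless, and can get struck off the candidate list.

RNA researchers have a related nuisance. Their membranes are supposed to trap RNA attached to protein and let the rest go, yet certain products hold loose RNA too. Nobody knows how. In each case, equipment keeps molecules that it was trusted to leave alone.

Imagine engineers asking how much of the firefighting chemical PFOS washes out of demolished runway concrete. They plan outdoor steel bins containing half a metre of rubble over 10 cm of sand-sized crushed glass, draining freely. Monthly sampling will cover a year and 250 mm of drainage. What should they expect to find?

The glass is trusted just as the beads and membranes are, and anything it keeps will make the rubble look safer. PFOS adds a twist, because it gathers where water meets air, throughout a damp bed. In drained coarse sand, one centimetre can delay it by very roughly 65 mm of drainage. Should glass behave similarly, which needs checking, the main release would stay hidden for over two years.

The engineers should trickle PFOS and a freely moving tracer through the glass alone, avoiding flooding, which would conceal the effect. If PFOS lags by more than about 25 mm, they should try stainless mesh instead. Any bed they keep should finally be extracted, moisture and all, and its PFOS counted as released.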